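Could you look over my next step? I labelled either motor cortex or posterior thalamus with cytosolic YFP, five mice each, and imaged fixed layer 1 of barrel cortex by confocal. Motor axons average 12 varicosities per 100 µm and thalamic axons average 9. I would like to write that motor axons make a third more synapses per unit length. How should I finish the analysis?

That sentence could rank your pathways backwards. Some YFP swellings are just mitochondria or empty thickenings, some synapses sit between swellings, and neither error need be equal in your two groups.

For each pathway, bouton density is raw density times p / s. Here p is the share of swellings that are synaptic, and s is the share of presynaptic sites your scoring finds. In cortical axons, a third or so of swellings may lack synapses, while thalamic swellings may nearly all have them. Findings are mixed, however, and that contrast could reflect method, so check it before applying it.

Start by letting p run from 0.6 to 0.95 and s from 0.75 to 1, separately for each group. These assumptions give about 7–15 boutons per 100 µm for motor axons and 5–11 for thalamic axons, so either could be denser.

To settle it, relocate axons from both groups in volume electron microscopy and score every swelling and intervening shaft. Propagate the uncertainty in p and s, and resample animals. Otherwise, publish the varicosity densities with those labelled ranges.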